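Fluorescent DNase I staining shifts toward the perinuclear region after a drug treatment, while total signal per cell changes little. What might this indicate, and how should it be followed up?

The likeliest explanation is a change in cell shape. If the drug causes retraction or rounding, cytoplasm piles up around the nucleus and carries G-actin with it. The steady total suggests little net change in the monomer pool, although opposing local changes could cancel out.

I would work through the possibilities in this order:

1. Test for redistributed volume. Repeat with a cytoplasmic reference, such as soluble GFP or a fixable CellTracker dye, and collect confocal stacks at about 0.3 µm spacing. Measure cell area, height and the DNase I to reference ratio from nucleus to edge. An unchanged ratio profile means that geometry explains the shift.

2. Check that the shifted signal is soluble. DNase I also labels filament pointed ends and mitochondria, so mitochondria clustering around the nucleus could raise the ratio without extra monomer. With and without drug, extract live sister cells for three to five minutes in 1% Triton in a cytoskeleton-stabilizing buffer containing phalloidin, then wash, fix and stain. Compare each region's DNase I intensity with that in cells fixed first. A shift that survives extraction probably reflects bound structures.

3. Look for local changes in polymerization. Co-stain with phalloidin. Loss of central fibers with increased peripheral F-actin would support a real shift in where actin assembles. Sample at roughly 5, 15, 30 and 60 minutes and after washout, since enrichment that precedes retraction is more persuasive.

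4. Exclude nuclear signal. DNase I also binds DNA, and blur from a taller or condensed nucleus can look perinuclear. Inspect single optical sections and exclude a slightly expanded DAPI mask.

5. Check for injury. Blebbing, condensed nuclei or cleaved caspase-3 would suggest toxicity, so lower the dose or shorten the exposure.

For the repeat, fix all unextracted samples together in 4% methanol-free formaldehyde for 15 minutes and permeabilize with 0.1% Triton for three to five minutes. Keep the timing identical, because thin edges readily lose soluble actin. Include vehicle, latrunculin and jasplakinolide controls to confirm that the stain follows monomer, bearing in mind that both drugs also alter shape. Aim for 30 to 50 cells per condition in each of three independent experiments, treating the experiment as the replicate.

If enrichment survives volume correction and is extractable, confirm it with fluorescent vitamin D-binding protein as an independent monomer probe. If shape changes overwhelm the analysis, adhesive micropatterns help keep the footprint comparable.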